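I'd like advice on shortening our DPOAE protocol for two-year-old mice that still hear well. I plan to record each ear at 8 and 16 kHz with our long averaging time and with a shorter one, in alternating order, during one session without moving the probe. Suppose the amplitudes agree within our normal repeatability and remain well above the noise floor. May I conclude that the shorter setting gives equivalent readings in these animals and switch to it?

These readings arise from outer hair cell activity summed over a stretch of cochlea. In old mice that hear well, they can stay strong despite extensive apical cell loss, which is a problem when amplitudes are used to claim survival. You are comparing two settings on the same ear within one session, so both draw on the same cells, however many remain. Your conclusion concerns only the readings, and no histology is needed. If the paired amplitudes agree and clear the noise floor as you describe, adopt the shorter setting.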